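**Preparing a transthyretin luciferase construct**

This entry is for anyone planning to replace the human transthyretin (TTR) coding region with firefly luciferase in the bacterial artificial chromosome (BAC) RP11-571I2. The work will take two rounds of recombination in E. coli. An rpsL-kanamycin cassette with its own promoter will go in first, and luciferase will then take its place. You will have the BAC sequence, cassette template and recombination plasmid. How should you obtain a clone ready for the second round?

1. **Design the cassette to face against TTR.** In this BAC, that design produces stable clones and the one facing with the gene fails. Having its own promoter and being removed later do not make the two designs interchangeable. The recipe works, although its mechanism remains unexplained.

2. **Write out the primers from 5′ to 3′.** Copy 50 sense-strand bases from immediately before the start codon and 50 from immediately after the stop codon. Treat the cassette's promoter end as its beginning. The forward primer is the upstream 50 followed by the reverse complement of the cassette's final 24 bases. The reverse primer is the reverse complement of the downstream 50 followed by the cassette's initial 24 bases. This puts the kanamycin end next to the TTR promoter.

3. **Amplify with fresh reagents and electroporate into cells induced for recombination.** Plate on kanamycin to select the cassette and chloramphenicol to retain the BAC.

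4. **Screen both junctions by PCR.** Pair the upstream flanking primer with one reading out of the kanamycin end, and the downstream flanking primer with one reading out of the promoter end. Pairings meant for the other direction would miss correct clones.

5. **Retransform positive BACs into streptomycin-resistant DH10B, using both antibiotics again.** A positive colony can also contain unmodified copies, and this separates them.

6. **Regrow and verify.** Run a restriction digest by pulsed-field electrophoresis to detect rearrangements. Confirm that the cells are now streptomycin-sensitive, since the next selection depends on working rpsL. If nothing passes, run a known working target and check induction, primer design and the starting BAC.

7. **Restore recombination functions and exchange the cassette for luciferase.** Select with streptomycin and chloramphenicol. Luciferase must follow TTR's direction because it relies on that gene's promoter.

8. **Retransform, repeat the digest, and sequence the insert and junctions.** Streptomycin resistance alone does not prove a correct exchange. Freeze a clone that passes all of these checks.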